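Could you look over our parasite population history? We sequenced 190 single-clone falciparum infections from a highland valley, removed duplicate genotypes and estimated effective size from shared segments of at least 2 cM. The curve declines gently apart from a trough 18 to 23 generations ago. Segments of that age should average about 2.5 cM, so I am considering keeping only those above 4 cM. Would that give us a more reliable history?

Keep the 2 cM minimum, use hmmIBD, and look for siblings among your isolates. The 50/g rule gives the mean length of segments from g generations ago, but it cannot tell you which segments distort a curve. An IBDNe trough like yours can come partly from correctly called segments whose ancestor lived under 1.5 generations ago. These are long, so your proposed filter would retain them while weakening the older estimates.

Start by simulating a smooth decline with your sample size, marker density and recombination rate. Use the genealogies to find those very young segments, and discard calls overlapping them within each pair. Compare curves before and after removal for both true and called segments. Expect a much shallower trough, but verify that, since other groups' experience is mixed.

Your real segments carry no ages. Instead, divide each pair's summed sharing by the map length. Siblings often score 0.25 to 0.5 and survive duplicate removal, so prune at several thresholds reaching that range. Calibrate this unvalidated shortcut in the simulation, because heavy pruning can inflate recent sizes. Even a persistent trough needs outside evidence before you call it a bottleneck.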